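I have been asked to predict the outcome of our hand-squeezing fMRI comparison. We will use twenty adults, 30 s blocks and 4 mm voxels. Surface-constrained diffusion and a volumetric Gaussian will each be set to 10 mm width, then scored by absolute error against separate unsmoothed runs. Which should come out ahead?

I notice that one contestant has a side advantage under this scoring. Whenever that happens, a lead can appear without the advertised skill. Protein interaction predictors can top a ranking by guessing that proteins bind themselves, an easier bet, while finding hardly any new partners.

Here the easy route is to blur less. Voxels this coarse leave cortex poorly connected, so the constrained smoother averages fewer of them at equal width. I expect it to win, but that won't establish an anatomical benefit.

I'll pass unit-variance white noise through each person's graph, take the reciprocal of output variance as the effective voxel count, and narrow a Gaussian until its grey matter median matches. I'll score that and unsmoothed data too. If neither smoother beats no smoothing, I'll report only that one did less damage.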